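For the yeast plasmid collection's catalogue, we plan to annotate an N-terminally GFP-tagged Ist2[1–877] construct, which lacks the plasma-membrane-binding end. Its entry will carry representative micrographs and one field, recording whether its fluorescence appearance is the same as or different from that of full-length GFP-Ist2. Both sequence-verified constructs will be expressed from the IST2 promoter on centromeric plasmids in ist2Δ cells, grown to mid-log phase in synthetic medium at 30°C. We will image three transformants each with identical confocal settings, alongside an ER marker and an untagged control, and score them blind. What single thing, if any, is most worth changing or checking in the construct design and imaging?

Ist2 is inserted into the ER membrane, and its basic C-terminal end holds it at the cortex by binding plasma membrane lipids. Your truncation keeps the transmembrane region, and the N-terminal GFP faces the cytosol and leaves the tail of the full-length protein free. The tag should therefore fold in both constructs without blocking the interaction that distinguishes them.

Once made, the truncated protein could spread through the ER, including the nuclear envelope. Some will probably remain peripheral, because other tethers maintain cortical ER in ist2Δ cells. That could mislead someone scoring only for a cortical rim, but confocal sections with an ER marker will reveal a perinuclear pool. There is also no endogenous Ist2 to pair with it and carry it back to the cortex.

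The protein could instead cluster or be degraded, leaving puncta, vacuolar fluorescence or a weaker signal. Removing the end of the coding sequence may also alter delivery of its mRNA to the bud. These possibilities would matter if you were assigning a mechanism, but your field records only whether the appearance differs, and each would be a real property of the plasmid that a user would encounter.

At the microscope, native-promoter expression may be dim, but the untagged control separates it from autofluorescence, and identical settings preserve brightness differences. Centromeric plasmids vary somewhat in copy number and are occasionally lost, but viewing populations from three transformants makes it unlikely that an odd cell or clone decides the entry. Blind scoring limits the pull of the expected result.

I see little risk of a misleading annotation, and nothing that needs changing in the constructs or imaging. Go ahead as planned.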